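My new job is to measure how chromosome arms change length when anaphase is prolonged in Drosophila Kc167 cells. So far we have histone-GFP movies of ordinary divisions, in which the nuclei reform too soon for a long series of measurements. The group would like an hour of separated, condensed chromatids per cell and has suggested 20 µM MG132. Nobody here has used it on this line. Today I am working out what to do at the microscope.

The natural first try is to watch one cell and add the drug as its sisters split. But inhibition has to take hold after enough securin has gone and before the remaining cyclin B is lost, so the right moment to pipette depends on the drug's lag. Addition at onset works in human U2OS and RPE1 cells. In fly S2 cells it is roughly 30–60 minutes too late, and they simply finish mitosis. I do not know the lag for Kc167, so I need a pilot that lets me choose cells after dosing.

1. I will mark many metaphase cells in drug-free medium, without preferring those that look ready to separate.
2. I will image them once, add MG132 to 20 µM straight away, write down the time and leave the drug in.
3. I will revisit every position about every five minutes, allowing at least two hours. Early normal exits will be no reason to stop.
4. For each cell, I will calculate lead time as anaphase onset time minus addition time.
5. I will score whole movies, because arrested cells can drift back into a metaphase-like arrangement, and plot outcome against lead time. My window lies between the normal exits and the point when cells stop entering anaphase.
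6. In later sessions, I will dose a cohort and keep cells that separate within that window, filming them faster if needed. Only a window near zero would justify dosing at onset.

The S2 figure comes from few cells at one dose, so it is only a hint. To confirm arrest, I want separated, condensed chromatids and no reformed nuclei long after controls have exited. In a spare dish, 10 µM RO-3306 after 30–60 minutes of arrest should cause almost immediate exit. Since Cdk1 stays active in held cells, I will compare their arm lengths with those in untreated anaphases.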